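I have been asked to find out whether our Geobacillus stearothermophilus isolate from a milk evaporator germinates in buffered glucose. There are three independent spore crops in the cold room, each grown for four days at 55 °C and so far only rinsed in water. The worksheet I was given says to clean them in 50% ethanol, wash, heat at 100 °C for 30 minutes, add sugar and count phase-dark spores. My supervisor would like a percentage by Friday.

I need to drop one of those treatments. Ethanol and heat each activate these spores, but ethanol followed by heat leaves about 5% germination or less, even with washing in between. Following the worksheet could make a responsive isolate look inert.

My routine will be 50% ethanol for one hour at 25 °C, four water washes and no heat activation. I cannot skip both treatments, because spores that are merely rinsed stay unresponsive.

The evidence covers few strains, so I should check ours. I will split each crop into untreated, ethanol-only, heat-only and ethanol-then-heat portions, and incubate them at 55 °C with and without 100 mM glucose. At zero and four hours I will score 100–150 spores by phase contrast, counting grey and dark ones as germinated. The standard error for a fraction p of n spores is √[p(1−p)/n], and anything under about 5% goes down as below quantification.

Friday's answer will come from the singly treated portions. If nothing responds, I will plate on rich agar before calling the crops dead.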